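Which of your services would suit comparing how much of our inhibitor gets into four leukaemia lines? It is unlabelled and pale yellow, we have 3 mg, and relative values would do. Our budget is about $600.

Targeted LC-MS/MS is the service to ask for. It needs no label, and 1 mg is ample. Pale yellow doesn't imply useful fluorescence, but a few inhibitors, such as IPA-3, do make cells fluoresce, so a quick flow cytometry check could save money. Compare unstained cells with and without an hour's treatment, trying 405 nm excitation and 450 nm emission first. If there is a clear, dose-dependent shift, estimate relative concentration as (treated mean fluorescence − untreated mean fluorescence) / cell diameter³.

Otherwise, request an LC-MS/MS quote for relative peak areas on about 20 samples. Method setup may decide whether $600 is enough, so offer to prepare the extracts yourself:

1. Treat one million cells per sample in triplicate for each line, at perhaps 1 µM for one hour, with identical density and serum.
2. Include an untreated sample and an ice-cold, add-and-wash sample per line to estimate background and surface binding.
3. Wash twice quickly in ice-cold PBS, moving to a fresh tube for the last spin because compounds stick to plastic.
4. Extract in 200 µl of cold 80% methanol containing an internal standard, spin hard, and store the supernatant at −80 °C.
5. Normalise to cell number and volume, or to protein, since the lines may differ in size.

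Spike some untreated extract from each line with inhibitor to check for unequal ion suppression. The result will be total cell-associated compound, both bound and free.

If the quote is too high, HPLC with UV/visible detection is usually cheaper and should detect a yellow compound, but needs more cells. Pilot it with five to ten million from one line.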